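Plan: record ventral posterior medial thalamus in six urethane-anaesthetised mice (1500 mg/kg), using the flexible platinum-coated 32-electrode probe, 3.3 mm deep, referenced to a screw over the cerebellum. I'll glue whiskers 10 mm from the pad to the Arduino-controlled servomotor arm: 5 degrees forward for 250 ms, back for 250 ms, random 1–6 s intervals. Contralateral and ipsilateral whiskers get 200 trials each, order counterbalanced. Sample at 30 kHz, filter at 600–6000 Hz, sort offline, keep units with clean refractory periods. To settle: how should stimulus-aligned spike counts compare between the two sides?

I picture a relay cell in VPM. Its whisker input arrives from the trigeminal nuclei on the opposite side, so a contralateral deflection drives it within milliseconds, while an ipsilateral one gives it essentially no direct input. The whisker moves about 0.9 mm, a normal servo step is brisk, and the cell then has at least a second between trials to recover from most adaptation.

Over the roughly 25 minutes of stimulation, urethane will let it drift between burstier and more tonic firing. That changes response size, but whisker responses persist at this dose, and counterbalancing keeps the drift from favouring one side.

Could the electrode be hearing the motor instead? Servo currents and vibration are stimulus-locked and can contain energy in the spike band. To change the answer, though, they would have to survive sorting in numbers rivalling real spikes. Electrical pickup tends to appear simultaneously across many channels with an unspikelike shape, whereas a neuron occupies a few neighbouring sites. A clean refractory period alone would not exclude a once-per-trial artefact, but those waveforms should make it obvious. The motor also runs for both sides, so it is an unlikely source of a strong contralateral preference.

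I expect clearly higher stimulus-aligned counts for contralateral whiskers, with brief peaks roughly 5 to 15 ms after the whiskers actually start moving, often on both the forward and return movements. Units whose whiskers are attached to the arm will respond most. Ipsilateral counts should remain at or near baseline.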